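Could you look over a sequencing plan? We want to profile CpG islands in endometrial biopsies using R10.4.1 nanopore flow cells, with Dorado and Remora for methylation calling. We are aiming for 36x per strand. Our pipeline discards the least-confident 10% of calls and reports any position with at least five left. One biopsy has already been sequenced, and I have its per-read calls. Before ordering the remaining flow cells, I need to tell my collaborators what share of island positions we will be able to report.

Most people would reduce the mean depth by a tenth, apply a Poisson model and predict under 1% extra loss. Budget about 10% of island positions instead, on top of ordinary coverage gaps. Discarded calls cluster at particular sites, probably because the caller finds them ambiguous in nearly every read, so extra flow cells may rescue few.

That allowance rests on thin evidence, so replace it with a count from your biopsy.

1. Fix one confidence threshold genome-wide. Record total calls N and passing calls V per position, keeping strands separate.
2. Divide the number of island positions with N ≥ 5 and V < 5 by all island positions. Report those with N < 5 separately.
3. Repeat for promoters and GC-content bins.
4. Give your collaborators the island fraction with V ≥ 5, and base power on the observed V.

Warn them that the missing sites appear to be mostly unmethylated, so island averages may read high. If you have matching bisulfite data, look up the lost positions there.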